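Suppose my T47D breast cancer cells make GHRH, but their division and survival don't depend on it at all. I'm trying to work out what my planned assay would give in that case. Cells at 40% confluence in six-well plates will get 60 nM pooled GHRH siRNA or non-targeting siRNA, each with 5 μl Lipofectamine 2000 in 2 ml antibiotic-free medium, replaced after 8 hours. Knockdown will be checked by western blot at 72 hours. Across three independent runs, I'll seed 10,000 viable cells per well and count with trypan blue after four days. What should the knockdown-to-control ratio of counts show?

Lipofectamine carries siRNA into cells, where the guide strand directs cleavage of matching mRNA. The lipid and RNA can themselves slow growth or kill some cells, but both of your groups receive the same amounts for the same eight hours, so that burden should cancel in the ratio. Seeding equal numbers of viable cells also removes any difference in initial losses, and pooling dilutes each sequence's off-target effects.

If division and survival don't depend on GHRH, the knockdown-to-control ratio should therefore be about 1.0, with ordinary scatter across the three runs and similar trypan blue viability. That holds even if the western blot shows strong knockdown.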